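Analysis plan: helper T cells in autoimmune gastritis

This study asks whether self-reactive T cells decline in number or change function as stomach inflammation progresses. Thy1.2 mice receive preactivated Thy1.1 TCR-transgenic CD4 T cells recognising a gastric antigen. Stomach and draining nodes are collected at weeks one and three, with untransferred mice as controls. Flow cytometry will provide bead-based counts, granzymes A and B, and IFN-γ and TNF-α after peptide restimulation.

These samples arise from activated cells meeting antigen continuously. In tumours, such exposure can be accompanied within a week by a large CD4-negative donor population with greater cytotoxicity and less cytokine co-production. Here, a CD4 gate could make a similar shift look like donor disappearance, while hiding granzymes and inflating polyfunctionality. The evidence is limited to one tumour specificity, so we will measure whether it applies in stomach.

**Population.** We will record input purity and CD4 expression, and harvest without CD4 enrichment. Donors will be all live Thy1.1+ singlets, with the boundary set on untransferred controls.

**Subsets.** Unstimulated aliquots will supply the CD4-negative fraction, f, for each organ and week, because restimulation can lower CD4.

**Endpoints.** Counts and function in all donors are primary, and subset results are secondary. Overall frequency equals (1 − f) × the frequency in CD4-positive donors + f × that in CD4-negative donors.

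**Verification.** Negative cells must express TCRβ, lack other lineage markers and respond to cognate peptide. If f proves negligible, conventional gating will give essentially the same answer.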